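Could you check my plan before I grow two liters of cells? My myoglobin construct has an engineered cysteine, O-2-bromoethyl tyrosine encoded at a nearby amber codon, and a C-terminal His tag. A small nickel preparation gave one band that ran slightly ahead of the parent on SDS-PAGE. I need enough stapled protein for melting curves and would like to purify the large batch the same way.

Go ahead with nickel purification. Tagged, nickel-purified proteins can form misleading oligomers when the electrophile is chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, and those are best started without a tag. You are using O-2-bromoethyl tyrosine, which is less reactive and has worked with His tags, and your single band fits that. Keep the tag, since it usefully excludes amber-truncated chains. Bind, wash and elute as before, then exchange into your assay buffer. Confirm closure by intact mass and record melting curves alongside the unstapled parent.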